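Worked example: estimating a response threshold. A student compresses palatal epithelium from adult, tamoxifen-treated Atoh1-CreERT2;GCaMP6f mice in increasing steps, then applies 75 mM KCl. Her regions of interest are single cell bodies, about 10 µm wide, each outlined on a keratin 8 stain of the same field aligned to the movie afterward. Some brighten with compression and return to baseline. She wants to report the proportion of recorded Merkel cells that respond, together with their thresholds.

Cell identity becomes a problem when oral recordings are selected by Atoh1-CreERT2 fluorescence alone, because the driver can label many other epithelial cells that also respond to compression. Here, every trace comes from an individual cell identified by keratin 8, a Merkel cell marker. The student can therefore treat these as Merkel cell responses and proceed with the ordinary analysis.

She registers each movie, removes frames that are out of focus and subtracts background. For each cell she computes (F − F0)/F0, taking F0 from the period before the stimulus. She applies one response criterion throughout, set above baseline noise, and omits any cell whose signal stays elevated.

A cell's threshold is the smallest displacement that meets this criterion. The responding proportion is the number of viable cells activated by compression divided by all viable cells recorded, with viability judged by KCl. A proportion near one in five would be unremarkable. She summarizes both measures by mouse and reports them as properties of the Merkel cells she sampled.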